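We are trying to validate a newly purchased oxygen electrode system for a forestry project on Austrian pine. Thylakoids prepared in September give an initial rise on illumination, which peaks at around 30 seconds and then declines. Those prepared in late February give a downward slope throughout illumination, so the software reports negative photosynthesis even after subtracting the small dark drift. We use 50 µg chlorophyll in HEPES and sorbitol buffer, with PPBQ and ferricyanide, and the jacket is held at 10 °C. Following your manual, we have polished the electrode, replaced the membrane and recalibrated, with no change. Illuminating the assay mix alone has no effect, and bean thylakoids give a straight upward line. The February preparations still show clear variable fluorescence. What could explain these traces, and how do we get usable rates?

Your bean and blank controls show that the electrode works. Most likely, light-driven oxygen uptake is masking evolution. Pine thylakoids can consume oxygen, apparently around PSI, despite PPBQ and ferricyanide, and dark subtraction cannot correct this. In September, uptake overtakes evolution, while in February, stronger uptake and downregulated PSII make the whole trace negative.

1. Starve the uptake of oxygen. Bubble nitrogen through the mix to zero, add thylakoids in darkness, and bubble back to zero (about 10 seconds). Seal without bubbles and promptly illuminate for 60 seconds, treating all samples identically.
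2. Fit the same early linear window each time, roughly 5 to 20 seconds, because evolved oxygen feeds uptake again. Report this rate and the 60-second yield as net values.
3. Confirm this for Austrian pine with matched aliquots in air, where lower traces indicate interference. Don't subtract a DCMU trace, since uptake continues with DCMU but may change.
4. If purging helps little, remove resins and phenolics, which can be photo-oxidised. Grind with 10% PEG 4000 and 2% PVPP, then wash two or three times with 0.2% fatty-acid-free BSA, omitting ascorbate.
5. If September traces still bend, add fresh acceptors at the peak. A renewed rise indicates depletion. Limit PSII damage with just-saturating red light and MES buffer at pH 6.5 containing 5 mM CaCl₂ and 1 M glycine betaine, and try 15 to 20 µg chlorophyll per mL.

Variable fluorescence does not guarantee intact water splitting, so if purged February samples evolve nothing, measure DCPIP reduction at 600 nm. Stimulation by 0.5 mM diphenylcarbazide indicates impaired water splitting. Report negative slopes as net oxygen uptake, and use the bean results to validate the instrument.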